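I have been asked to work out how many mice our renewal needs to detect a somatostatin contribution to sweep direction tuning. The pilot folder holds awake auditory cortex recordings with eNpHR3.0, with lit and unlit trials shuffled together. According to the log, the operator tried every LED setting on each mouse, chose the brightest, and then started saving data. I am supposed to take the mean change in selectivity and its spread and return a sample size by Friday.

My answer depends on the pilot effect representing normal cortex. Sample size scales roughly with the inverse square of the effect, so underestimating it by half would quadruple the request.

Trying every setting may have caused such an underestimate. Heavy interneuron silencing can wipe out sound responses and leave lasting bursts, which shuffled trials would all share. Nobody has established a threshold, experience differs across labs, and an LED setting does not tell me how strongly cells were silenced. I need to check our own preparation.

I can inspect the unlit trials for bursts and weak responses, but nothing was saved before exposure. If the effect is near zero, I must call it unresolved.

I will mark Friday's number provisional and propose a fresh pilot in unexposed mice. We will save spontaneous activity and sound responses first, then step up from dim pulses, stopping as soon as spontaneous firing clearly rises. I want 100 × (on − off)/off within 25–100%. Sessions will enter my calculation only if light-off rate, burstiness, and responses still match baseline after calibration and at the end.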